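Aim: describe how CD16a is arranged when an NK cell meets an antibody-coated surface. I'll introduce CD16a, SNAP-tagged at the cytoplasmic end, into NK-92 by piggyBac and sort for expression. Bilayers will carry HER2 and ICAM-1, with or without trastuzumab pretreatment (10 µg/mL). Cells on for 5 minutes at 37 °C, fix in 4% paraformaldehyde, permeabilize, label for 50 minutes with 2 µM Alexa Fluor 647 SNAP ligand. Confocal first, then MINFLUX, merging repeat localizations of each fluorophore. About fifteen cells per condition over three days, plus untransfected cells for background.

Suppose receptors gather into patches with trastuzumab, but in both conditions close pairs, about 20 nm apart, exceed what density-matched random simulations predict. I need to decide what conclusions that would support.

If my pairs proved false despite clean untransfected cells, I would first suspect one fluorophore being counted twice. Alexa Fluor 647 blinks repeatedly, and neither background controls nor random simulations would expose faulty merging. But each SNAP-tag carries one dye, and MINFLUX precision is a few nanometres. Splitting one dye into positions 20 nm apart would require substantial drift or movement, which is unlikely in a fixed, stabilised sample. I can confirm that from the spread of repeat localizations.

Next I would suspect the random comparison, since patches or membrane folds create extra neighbours without any pairing. That matters for broad enrichment with trastuzumab, so I would match density locally. It is a poor explanation for a distinct excess near 20 nm that also appears without patches.

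Could the tag have disabled the receptor? CD16a signals through CD3ζ or FcRγ, with which it associates mainly through its transmembrane region, so a tail fusion is likely to be tolerated. SNAP is also monomeric and unlikely to create pairs. Antibody-dependent gathering supports intact binding, although claims about killing would need a functional assay.

I would conclude that trastuzumab gathers CD16a into patches, while some receptors already lie in close pairs without antibody, in these engineered NK-92 cells on ICAM-1 bilayers. That is consistent with existing pairs being recruited into patches. I would not claim direct dimerisation, because 20 nm between tags allows intervening partners, nor an absolute paired fraction, because labelling and detection are incomplete.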